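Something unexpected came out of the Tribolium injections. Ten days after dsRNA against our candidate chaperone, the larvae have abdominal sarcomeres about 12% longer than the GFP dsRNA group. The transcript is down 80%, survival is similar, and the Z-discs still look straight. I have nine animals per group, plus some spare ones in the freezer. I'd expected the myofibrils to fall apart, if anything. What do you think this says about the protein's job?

It suggests that the protein helps set sarcomere length or contractile state, perhaps by folding a particular client. It could still be essential for assembly, because the remaining 20% of transcript, plus long-lived protein, may be enough to keep existing myofibrils intact.

I'd consider three explanations, in this order:

1. The muscles contract less. If the client is myosin or another contractile protein, weakened fibres would shorten less during fixation and appear to have longer sarcomeres. You'd expect wider I-bands with unchanged filament lengths, and the gap should shrink when both groups are fully relaxed.
2. The filaments have grown longer. That would point towards actin turnover or length regulators such as tropomodulin, Lasp or Sallimus. The difference should survive relaxation, with longer thin filaments, A-bands or both.
3. The fibres have added too few sarcomeres during growth. Each would then be stretched further, so you'd find fewer in series along a fibre of normal length.

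Your existing images may give the quickest clue. Count sarcomeres from one attachment to the other in the same muscle, and measure fibre length. The same number in a longer fibre favours the first two explanations, whereas fewer in a normal-length fibre argues against simple relaxation. Compare head capsule widths too, since a shift in moulting could leave you comparing different instars.

Next, repeat with a second, non-overlapping dsRNA to exclude an off-target effect. Film crawling first, then relax the preparations in calcium-free saline with about 5 mM EGTA, fix, and stain for actin, myosin and a Z-disc marker. Measure blind, treating each animal as one replicate.

I'd use the frozen spares for westerns of soluble and insoluble myosin and actin, as freezing makes length measurements unreliable. Loss of either, or a shift into the pellet, would support a folding or stabilising role.

Finally, let some injected larvae pupate. Adult muscles have to build new myofibrils, so that's where your expected collapse is most likely to appear.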